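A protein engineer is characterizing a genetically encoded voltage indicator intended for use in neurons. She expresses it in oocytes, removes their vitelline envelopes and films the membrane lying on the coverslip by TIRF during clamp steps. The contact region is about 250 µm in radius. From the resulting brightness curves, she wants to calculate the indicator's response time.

A quick exponential fit would blame the indicator for time spent charging the membrane. To see why, model the contact as a disc of radius a above a saline film of height h and resistivity ρ.

Current enters at the rim, through a film with sheet resistance ρ/h. The capacitance to be charged scales as Ca², where C is capacitance per area. Voltage therefore spreads inward with diffusion coefficient h/(ρC), and the disc's slowest mode gives

τ ≈ ρCa²/(6h).

Taking 0.8 Ω·m and 0.01 F/m², her contact needs roughly 17 ms at h = 5 nm, or 1.7 ms at 50 nm, ignoring folds.

Stickiness does not appear in this expression, so albumin's few nanometres offer little. She must raise h with a conducting layer, while staying within the approximately 100 nm evanescent depth. Polyethylenimine of about 750 kDa supplies one, although it is cationic. She should treat clean glass with 8.6 mg/mL in saline for 30 minutes, rinse thoroughly and mount the cell without draining.

The actual gap is unknown, so she should measure charging with di-8-ANEPPS, require a severalfold speed margin and confirm fast responses by cut-open fluorimetry.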